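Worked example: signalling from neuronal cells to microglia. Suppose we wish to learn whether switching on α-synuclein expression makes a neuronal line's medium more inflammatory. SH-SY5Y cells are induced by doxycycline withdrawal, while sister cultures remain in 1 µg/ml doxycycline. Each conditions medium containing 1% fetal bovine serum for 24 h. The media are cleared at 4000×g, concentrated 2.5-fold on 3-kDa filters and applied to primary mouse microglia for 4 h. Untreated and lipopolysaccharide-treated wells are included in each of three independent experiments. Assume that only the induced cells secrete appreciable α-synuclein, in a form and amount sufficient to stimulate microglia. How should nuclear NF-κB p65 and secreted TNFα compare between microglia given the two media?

I first need to check what differs between the media besides α-synuclein. Doxycycline is present only in the control, and tetracyclines can dampen microglial activation. However, 1 µg/ml is only about 2 µM, and the free drug passes through a 3-kDa filter, so it is barely concentrated. Marked suppression generally takes roughly tenfold more or higher, so I expect at most a slight widening of the gap. Adding doxycycline to the induced medium after collection would remove even that.

The spin should leave soluble α-synuclein in place, and the filter should retain the 14-kDa protein and its oligomers. Serum, filter residues and any trace endotoxin are shared by both media, so they could raise the baseline but should not create a difference.

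Could induced cells release other stimulants? They might, but the α-synuclein is assumed to be sufficient, and additional factors would still be a consequence of switching it on. They would matter only if I claimed that α-synuclein alone was responsible, which would require immunodepletion.

I therefore expect more nuclear p65 and more secreted TNFα with the induced medium. The control medium should give values near or somewhat above untreated wells, and lipopolysaccharide should raise both readouts.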